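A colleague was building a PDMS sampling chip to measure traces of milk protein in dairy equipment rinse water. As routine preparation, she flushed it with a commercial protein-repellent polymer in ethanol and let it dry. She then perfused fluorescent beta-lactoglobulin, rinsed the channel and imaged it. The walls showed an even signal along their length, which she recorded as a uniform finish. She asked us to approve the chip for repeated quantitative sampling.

Approval should wait. An even signal after rinsing shows that protein remains on the walls, and without an untreated control there is no sign that the coating helped. Even the MPC polymer Lipidure-CM5206 can leave PDMS about as adsorptive as before when deposited from ethanol. Her rinse water could therefore appear cleaner than it is.

The essential change is the solvent. She should apply that polymer at 0.5 wt% in a 1:9 mixture of ethanol and chloroform by volume. The likely mechanism is that chains penetrate the swollen silicone and are held when it contracts. The resulting protection lasts through several rounds of ethanol washing and heat sterilisation.

She should fill and empty a bonded chip in a fume hood with glass and PTFE equipment, after finding a contact time that leaves a spare undamaged. Drying must continue until its size recovers and its weight stops falling.

The recipe rests on limited albumin evidence. She should therefore image treated and bare channels identically, compare background-subtracted signals and measure beta-lactoglobulin recovery at trace concentrations.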